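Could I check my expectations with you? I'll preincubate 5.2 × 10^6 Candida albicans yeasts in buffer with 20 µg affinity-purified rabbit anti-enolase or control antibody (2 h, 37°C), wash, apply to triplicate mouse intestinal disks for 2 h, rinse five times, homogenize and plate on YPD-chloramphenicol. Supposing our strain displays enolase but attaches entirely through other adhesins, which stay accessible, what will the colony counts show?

Colony counts depend on how many yeasts remain attached, whether they are viable, and whether they plate as separate units. Under the stated assumption, antibody binds enolase while the working adhesins remain available, so any difference would have to arise by another route.

Killing is one possibility, since dead yeasts would look like yeasts that had failed to attach. To mimic 50% blocking, however, the antibody would have to kill about half the cells. Purified IgG in buffer has no complement or phagocytes to recruit, and rinsed intestinal disks should supply little effective killing over two hours. Some antibodies directly slow fungal growth, but the enolase needed for glycolysis is inside the cell, and a temporary delay would still allow colonies to form after washing and plating on rich medium. Substantial loss of viability is unlikely.

Agglutination could also lower counts, because a clump yields one colony. Here, 20 µg of IgG provides roughly ten million molecules per yeast, probably a large excess over exposed enolase, which favours coating over bridging. Homogenization should also disperse most loose aggregates, and any clumping caused simply by incubation at 37°C would occur in both groups. A large antibody-specific loss of colony-forming units is therefore unlikely.

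The anti-enolase and control disks should give about the same colony counts, within ordinary disk-to-disk variation. That result would correctly indicate that antibody binding to surface enolase does not impair this strain's attachment under these conditions.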